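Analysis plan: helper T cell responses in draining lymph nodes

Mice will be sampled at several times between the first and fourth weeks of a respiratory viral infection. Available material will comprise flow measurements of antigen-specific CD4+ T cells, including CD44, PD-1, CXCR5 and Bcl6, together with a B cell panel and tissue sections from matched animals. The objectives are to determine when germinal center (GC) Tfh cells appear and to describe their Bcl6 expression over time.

Cells will be classified as GC-Tfh only when two conditions hold. GCs must be demonstrable by GC B cell counts and GL7+ IgD-negative areas, and Bcl6 in PD-1^hi CXCR5^hi cells must clearly exceed that in intermediate PD-1+ CXCR5+ cells. Surface phenotype with Bcl6 positivity is insufficient because, in influenza, such cells precede GCs while expressing only intermediate Bcl6.

Constant boundaries will define CXCR5-negative, intermediate and high subsets of antigen-specific CD44^hi CD4+ cells. The primary readout will be Bcl6 mean fluorescence intensity (MFI), summarized per animal as follows.

Index = (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI)

We anticipate an index near 1 before GC formation and substantially greater values at the GC peak, with a possible decline afterward. Unadjusted MFIs will accompany it to reveal changes in the denominator. GC-Tfh frequency will be plotted alongside GC B cell frequency to assess whether they move together.

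Because this pattern has not been consistent across laboratories, a pilot will verify its timing and magnitude in our model. Conclusions will concern populations and will not assign fates to individual cells.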